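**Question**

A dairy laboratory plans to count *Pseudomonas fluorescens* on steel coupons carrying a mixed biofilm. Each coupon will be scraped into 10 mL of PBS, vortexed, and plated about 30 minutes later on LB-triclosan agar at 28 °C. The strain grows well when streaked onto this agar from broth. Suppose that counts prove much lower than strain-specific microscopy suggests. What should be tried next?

**Model answer**

The organism's ability to pass the test was established under one history, but the samples will have another. Even a short holding period can establish a state that lasts into an assay. Mice housed alone from a day before watching others learn to fear a tone later freeze less in their own training, for unknown reasons.

Here the holding period is the half hour in buffer, and the assay is growth under selection. Live cells might fail to register, leading the laboratory to dismiss them as dead or to scrape harder in vain.

*P. aeruginosa* behaves this way: PBS exposure leaves it viable but can greatly reduce its colonies on LB-triclosan, depending on strain and apparently on plating density. The mechanism is unknown, and extension to *P. fluorescens* needs testing. Split a pure culture between PBS and LB for 30 minutes, then plate dilutions of each on LB with and without triclosan. A deficit confined to PBS followed by triclosan would confirm the suspicion. In that case, scrape and dilute in cool LB throughout, plating promptly.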